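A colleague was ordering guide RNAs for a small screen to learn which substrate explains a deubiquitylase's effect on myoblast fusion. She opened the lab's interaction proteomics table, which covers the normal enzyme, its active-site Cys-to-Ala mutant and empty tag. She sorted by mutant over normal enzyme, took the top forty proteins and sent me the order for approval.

This library could omit the relevant substrate, and the screen could never recover it. Her sort puts proteins that bind only the normal enzyme last, yet these can be substrates that the mutant has lost, probably because it is clogged with free ubiquitin. Before ordering, she should score each bait against empty tag (twofold, 5% false discovery rate) and design guides for hits from either, including those consistently missing from the mutant. How often mutants fail this way is unknown, but strong mutant-specific mono- or di-ubiquitin on a blot would justify putting those hits first.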